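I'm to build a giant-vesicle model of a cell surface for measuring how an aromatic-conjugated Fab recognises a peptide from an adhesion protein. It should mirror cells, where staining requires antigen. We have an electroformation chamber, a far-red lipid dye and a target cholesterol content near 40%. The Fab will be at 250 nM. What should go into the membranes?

Nearly everything the probe meets will be the material between targets. I'm tempted to call that inert, but a big enough area turns faint stickiness into substantial binding. I remember that some nitrocellulose membranes, used to capture protein-linked RNA, also retain free RNA and swell the signal, though the reason is unknown. If my lipid retains Fab, I'll overstate recognition in the same way.

Copying the cell's lipids won't protect me. Aromatic conjugates can bind such vesicles without epitope, and cholesterol promotes it, probably by exposing hydrophobic patches. Cells probably avoid this through their glycocalyx, so I need a substitute.

I'll start from 2:2:1 POPC, cholesterol and sphingomyelin with 3 mol% DSPE-PEG2000. That figure is only a starting point, so I'll test 0 to 5 mol% without peptide and keep the lowest level at which the conjugate matches unmodified Fab. Then I'll add one peptide per 250 lipids before electroformation, and require signal from the intact epitope but none from a nonbinding alanine mutant.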